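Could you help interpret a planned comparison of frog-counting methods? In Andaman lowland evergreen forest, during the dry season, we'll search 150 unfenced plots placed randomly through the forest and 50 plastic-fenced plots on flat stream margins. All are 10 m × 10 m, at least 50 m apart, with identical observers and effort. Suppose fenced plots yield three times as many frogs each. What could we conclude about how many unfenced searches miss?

I start from the fact that a count is the number of frogs present multiplied by the fraction found. If both sets of plots held the same density, and fenced searches found everything, a threefold difference would mean that unfenced searches miss two thirds of the frogs.

The equal-density assumption troubles me most. Every fenced plot is on a flat stream margin, whereas the unfenced plots sample the whole forest. Frogs lose water readily through their skin, and in the dry season many gather where the ground stays damp. Stream margins would need only three times the forest-wide density to explain the entire result, which seems quite plausible. Fences may well stop frogs escaping, but I would get the same counts from triple the density and no fence effect, or double the density and a 1.5-fold fence effect. Identical observers, effort and spacing cannot separate those possibilities.

I also doubt that fenced searches find every frog, since animals in crevices, roots or soil can stay hidden. That is probably the smaller problem, but it means that even a fair comparison would measure detection relative to fenced searches.

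Could the planned data be rescued? I could compare fenced plots with any random plots that happen to fall on similar stream margins, although there may be very few, and the answer would apply only to that habitat.

As planned, I could conclude only that fenced stream-margin plots yield three times as many frogs as unfenced forest plots. The number missed cannot be estimated, and habitat probably explains much of the gap. I would instead pair similar sites wherever fencing is feasible, randomly fence one of each pair, and search both on the same day. If fences are practical only beside streams, I would move about 50 unfenced plots there. Repeated removal searches inside the fences would then help estimate what fenced searches themselves miss.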